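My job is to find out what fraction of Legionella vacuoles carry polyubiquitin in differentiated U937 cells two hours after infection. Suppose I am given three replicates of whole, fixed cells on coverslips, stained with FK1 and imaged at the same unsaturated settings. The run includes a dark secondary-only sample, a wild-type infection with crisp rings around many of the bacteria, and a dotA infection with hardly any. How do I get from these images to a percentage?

A count like this goes wrong when the cytosol is so bright that a coated vacuole looks bare. One lab has described that in U937 cells, with the signal appearing only after the vacuoles were isolated. Other labs see it in whole U937 cells using the same antibody, so I have to judge from our own controls.

Those controls answer the question. Crisp wild-type rings mean that recruitment is visible against this cytosol. The translocation-defective dotA mutant gives almost none, as it should, and the dark secondary-only sample shows that the secondary antibody is not producing the signal. All of them share the staining run and the microscope settings, so they apply to the images I will count.

I would try isolating vacuoles if FK1 background were drowning the wild-type rings. Here it would add handling and might cost me fragile vacuoles.

I will score the intact cells, counting at least 100 vacuoles per strain in each replicate, and report the percentage with rings for wild type and dotA side by side.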